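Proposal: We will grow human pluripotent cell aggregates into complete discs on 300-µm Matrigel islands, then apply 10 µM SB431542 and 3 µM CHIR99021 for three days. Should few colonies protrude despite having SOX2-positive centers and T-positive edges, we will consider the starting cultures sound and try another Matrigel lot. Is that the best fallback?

Review: Your fallback lets cell identity certify cultures whose job is to build a shape. A marker can stay normal while a harder task fails. Some drug-treated Leishmania parasites, for instance, exclude a death stain yet seldom regrow, since intact membranes do not guarantee division.

Here, good staining would wrongly clear your starting density and send you shopping for matrix. Islands that are confluent at induction mostly become domes, and those domes usually retain the SOX2 center and T edge.

Please make earlier induction your first move. Inspect on the afternoon after seeding, and add the drugs when most islands are at least half covered but still show bare matrix. If they are already full, reseed with fewer cells. Judge the change by day-three confocal side views, scored separately from the markers.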